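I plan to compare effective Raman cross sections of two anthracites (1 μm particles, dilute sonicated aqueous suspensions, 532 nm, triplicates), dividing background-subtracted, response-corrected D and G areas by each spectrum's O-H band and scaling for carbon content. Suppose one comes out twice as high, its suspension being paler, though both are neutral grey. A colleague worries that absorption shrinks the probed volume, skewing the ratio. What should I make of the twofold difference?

Water acts as an internal standard here. The particles and the water around them are lit by the same beam and viewed through the same optics, so when absorption shortens the probed depth, the carbon and O-H signals fall together. Dividing one by the other removes that loss, and scaling for carbon content accounts for how much coal is present.

For your colleague's effect to survive the division, the suspension would have to attenuate the bands differently. With 532 nm excitation, D and G emerge near 573 and 581 nm, and O-H near 650 nm. Neutral grey suspensions attenuate these wavelengths almost equally, and yours are dilute, so the residual bias should be roughly a few percent at most. A factor of two would need a strongly coloured, optically thick sample.

Provided the gap is well outside your triplicate scatter, take it as a real difference in effective cross section. As particles of this size, one anthracite returns about twice as much D and G scattering per carbon atom, and its suspension being paler does not undermine that.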